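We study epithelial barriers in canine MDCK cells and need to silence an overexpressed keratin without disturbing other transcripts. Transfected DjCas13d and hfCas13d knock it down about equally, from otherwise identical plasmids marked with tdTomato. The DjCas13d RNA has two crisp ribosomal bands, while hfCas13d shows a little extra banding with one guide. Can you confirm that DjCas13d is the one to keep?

Your lanes compare different orthologs, which may differ in their appetite for rRNA. Crisp bands can accompany widespread gene disruption by DjCas13d, and extra bands are no reason to drop the usually cleaner hfCas13d.

Let tdTomato decide. Give each enzyme keratin and non-targeting guides, four wells apiece, and image at constant exposure two days later. Divide its background-corrected fluorescence with the keratin guide by that with its control guide. At matched knockdown, keep whichever stays nearer one. Dog cells are untested territory, so check a close result by RNA-seq.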